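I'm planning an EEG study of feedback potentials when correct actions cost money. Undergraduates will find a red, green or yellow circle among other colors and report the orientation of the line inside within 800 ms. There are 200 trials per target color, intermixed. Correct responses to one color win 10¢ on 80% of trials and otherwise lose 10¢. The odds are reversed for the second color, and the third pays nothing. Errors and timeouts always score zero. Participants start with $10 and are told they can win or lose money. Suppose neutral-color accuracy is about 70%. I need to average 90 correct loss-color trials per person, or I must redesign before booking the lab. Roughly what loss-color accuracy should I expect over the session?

You need 90 correct trials out of 200, or 45% accuracy, against a neutral baseline of 70%. A correct response to the loss color costs 6¢ on average, while an error costs nothing. Someone maximizing earnings would therefore miss that color deliberately, saving about $8.40. The question is whether your undergraduates will discover and adopt that policy.

As described, they are told only that they can win or lose money. They must work out that color predicts the outcome, despite intermixed trials and occasional reversed payoffs, and then realize that failing the assigned task is the profitable move. Meanwhile, gains and losses roughly cancel, so their balance gives little warning that anything needs fixing.

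Acting on that knowledge is also awkward. With 800 ms available, they will be busy finding any target and reporting its line. Responding correctly is harmless or profitable for two colors, and even the third sometimes pays. Withholding means adding a color decision and overriding both a practiced response and the ordinary wish to be right.

Two hundred exposures could certainly teach a dislike of the color, but I would expect that mostly to lower its search priority relative to the winning color. Under a tight deadline, this might cost a few points. Losses could also attract attention, though I wouldn't budget for any benefit. A few participants may catch on and stop responding, but if the rest score 67%, about a third would have to opt out from the very start to drag the mean to 45%.

I would expect about 65% accuracy over the session, close to neutral, giving roughly 130 correct loss-color trials per person, and I would book the lab with this design. As a precaution, inspect accuracy by color and block in the first few participants for a late collapse. I am fairly confident you will average above 90, though less sure of the exact percentage.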